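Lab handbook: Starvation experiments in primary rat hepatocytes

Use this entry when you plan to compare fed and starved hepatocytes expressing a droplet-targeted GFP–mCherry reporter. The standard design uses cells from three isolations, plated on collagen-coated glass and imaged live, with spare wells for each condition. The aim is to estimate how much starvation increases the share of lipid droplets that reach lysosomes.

1. Compare acidity in spare fed and starved wells, using 50 nM LysoSensor Green DND-189 for 30 minutes at 37 °C. Artificially tethering droplets to LC3 lowers lysosomal acidity signals in HepG2 cells, and our bet is that color scoring undercounts delivery there. For starved primary cells, that is only a suspicion, so start cheaply.

2. Compare triglyceride in the medium. Tethered HepG2 cells export it by lysosomal exocytosis, and exported cargo escapes any image count. Hepatocytes also secrete lipoproteins, so a difference alone does not identify the route.

3. If acidity signals drop or medium triglyceride rises, image the reporter with tagged LAMP1 and a neutral lipid stain in separate channels. Count the fully enclosed droplets that pass your cutoff, because those that fail were delivered but missed. If many fail, our first try would be counting by enclosure, with export reported separately.

4. If neither quick comparison raises concern, skip the calibration, score as usual and report the result as an acidified fraction.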